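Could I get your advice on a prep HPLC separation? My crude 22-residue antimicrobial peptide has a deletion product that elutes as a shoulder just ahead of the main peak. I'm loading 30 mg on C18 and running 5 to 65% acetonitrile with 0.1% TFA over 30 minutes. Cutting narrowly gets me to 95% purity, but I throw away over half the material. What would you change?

I'd flatten the gradient first, because 2% acetonitrile per minute is too steep for a closely related deletion. Estimate the percentage at which your peptide elutes, allowing for dwell and column volume, then run from about 8 points below that to 2 above at 0.25% per minute. Load in the weakest solvent that dissolves it, and collect 15 to 20 second fractions across the front. Check these by analytical HPLC or LC-MS, and test a small trial pool before combining them.

Loading is the next suspect. A 21 mm column should handle 30 mg comfortably, but on a 10 mm column I'd drop to 5 to 10 mg. A small injection using the same gradient will tell you: if the shoulder resolves, reduce the load.

If it remains a shoulder, you need different selectivity. Scout analytically at 40 to 60 °C, within the column's limit, since warming often sharpens amphipathic peptides and shifts their spacing. After that, try phenyl-hexyl or C8. If the mass shows that the missing residue is charged, cation exchange followed by desalting is a good fallback.

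Whichever you use, keep the overlapping fractions. Dilute them two to threefold with aqueous 0.1% TFA and reload them together, which should recover a good share of what you now discard.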